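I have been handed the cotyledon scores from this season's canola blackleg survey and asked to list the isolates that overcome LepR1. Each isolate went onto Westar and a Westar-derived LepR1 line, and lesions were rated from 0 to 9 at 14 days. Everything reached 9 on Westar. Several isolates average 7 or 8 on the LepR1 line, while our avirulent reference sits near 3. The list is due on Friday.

Our only LepR1 line is Westar-derived. That background can weaken the response so much that an avirulent isolate scores 7 or 8 instead of about 3. The effect varies by isolate, so my well-behaved reference cannot exclude it.

I will list the high scorers as undetermined and retest them on Topas carrying LepR1, which expresses the gene strongly, including several avirulent controls and a virulent one. Each isolate must exceed about 8 on plain Topas by day 14. On Topas-LepR1, roughly 2–5 then means avirulent, and disease approaching the parent's means virulent.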